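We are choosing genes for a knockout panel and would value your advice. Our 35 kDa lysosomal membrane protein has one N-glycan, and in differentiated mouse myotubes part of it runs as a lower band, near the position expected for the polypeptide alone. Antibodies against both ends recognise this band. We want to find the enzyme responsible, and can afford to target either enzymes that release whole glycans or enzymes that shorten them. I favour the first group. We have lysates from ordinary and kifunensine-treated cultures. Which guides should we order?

Hold the order until you have run the lower band next to one-sugar and zero-sugar versions of your protein. Your choice of panel depends on whether any glycan remains, and a predicted molecular weight cannot tell you that.

Make those versions from the high-mannose protein in the kifunensine lysate. Complete Endo H digestion leaves a single GlcNAc, and complete PNGase F digestion removes everything. Remember to counter the SDS with nonionic detergent before adding PNGase F. Blot narrow, evenly loaded bands in the order undigested, Endo H, PNGase F, ordinary myotubes.

Although the products differ by just 0.2 kDa, the Endo H band can run perceptibly higher. This is not established for proteins generally, so require the separation on repeat gels.

Given that separation, favour whole-glycan release if your band aligns with the PNGase F product, and shortening enzymes if it lies just above. Digest the myotube sample with PNGase F as well: a further drop of the lower band confirms residual glycan, whereas an unchanged band proves nothing. If the standards overlap, get mass spectrometry before buying either panel.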